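**When the measuring conditions enter the measurement**

A crop scientist would naturally assume that a wheat leaf gives the same water reading from either side. Yet some infrared reflectance indices make the underside look wetter, probably because tissue structure also affects the reflected light. The discrepancy can exceed the effect of irrigation, although the leaf has only one water content.

Whenever an index responds to a second property, samples that differ in that property will seem to differ in the first.

**Worked case**

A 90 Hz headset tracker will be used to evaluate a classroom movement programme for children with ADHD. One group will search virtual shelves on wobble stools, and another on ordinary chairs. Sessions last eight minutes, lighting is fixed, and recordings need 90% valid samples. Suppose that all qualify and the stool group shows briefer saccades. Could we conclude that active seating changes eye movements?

Measured duration, like the water index, may respond to something besides its target. Tracking loss corresponds to leaf structure, and the two seating groups to the two faces. Rocking can shift a headset, and since a saccade occupies about five samples, even short gaps probably cut it. The stool group could appear to make briefer saccades with no change in their eyes.

The botanist can keep to one face, but loss varies by degrees and needs modelling, even when most children lose under 1%. Fit mean duration on group, age and sex, then add percent invalid samples as a continuous term. Include it although the stools may cause the loss, because that route can be measurement error. Check that the groups overlap in loss, and report both estimates with confidence intervals. Call the seating effect robust to loss only if it survives. Otherwise, conclude that it cannot be distinguished from tracking quality.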